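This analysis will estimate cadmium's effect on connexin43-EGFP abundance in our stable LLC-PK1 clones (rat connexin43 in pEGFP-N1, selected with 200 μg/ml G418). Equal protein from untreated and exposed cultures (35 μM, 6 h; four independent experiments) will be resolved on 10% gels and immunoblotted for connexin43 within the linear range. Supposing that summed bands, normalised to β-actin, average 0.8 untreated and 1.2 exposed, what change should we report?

The fusion protein will be identified at roughly 70 kDa, well clear of any endogenous connexin43 near 43 kDa. Summing its bands means that a shift between phosphorylated forms will not be mistaken for a change in amount.

The EGFP tag could alter turnover, which would matter if we were using these values to estimate the response of native connexin43. Here the quantity of interest is the fusion protein itself, and untreated and exposed cultures carry the same construct, so the tag does not undermine the comparison.

Dividing the exposed mean by the untreated mean gives 1.2/0.8 = 1.5, and the absolute difference is 0.4 normalised units. Because detection is within the linear range, that ratio can be read as relative abundance. Its confidence interval will come from the log ratios of the four independent experiments, since the means alone do not establish precision or significance.

We will report that 35 μM cadmium for 6 h increased mean connexin43-EGFP abundance, normalised to β-actin, by 50%, to 1.5 times the untreated level.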